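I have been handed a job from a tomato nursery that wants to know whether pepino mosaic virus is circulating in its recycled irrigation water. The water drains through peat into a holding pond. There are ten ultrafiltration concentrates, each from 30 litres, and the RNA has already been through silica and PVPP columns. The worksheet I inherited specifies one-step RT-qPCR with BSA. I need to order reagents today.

Peat means humics, and I cannot assume the columns caught them all. BSA might gain me hardly anything, leaving false negatives. Since my target is RNA, I will also put in T4 gene 32 protein at 25 ng/µL final, which probably assists reverse transcription and could win back five cycles or more. Reports are sparse and mixed, so I will spike target RNA into pond extracts and pure water and see whether the protein narrows the Ct gap. If a gap above about two cycles remains, I will dilute or repurify and retest.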